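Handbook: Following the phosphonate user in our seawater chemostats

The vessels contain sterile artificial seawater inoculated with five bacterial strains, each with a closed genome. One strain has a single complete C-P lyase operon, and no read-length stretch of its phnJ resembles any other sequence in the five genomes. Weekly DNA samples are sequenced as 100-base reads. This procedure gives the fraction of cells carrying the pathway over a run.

In natural communities, short reads from unrelated proteins can inflate phnJ, so partner subunits must corroborate it. Here every genome is known and nothing else could supply a matching read. Counting phnJ alone is sound.

1. Map reads to all five genomes together, so each read finds its true source.
2. Divide phnJ hits by gene length, because longer genes collect more reads.
3. Divide by the mean hits per length of several universal single-copy genes, each summed across strains, to account for all cells.
4. Plot that fraction weekly as prevalence, since each carrier has one copy.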